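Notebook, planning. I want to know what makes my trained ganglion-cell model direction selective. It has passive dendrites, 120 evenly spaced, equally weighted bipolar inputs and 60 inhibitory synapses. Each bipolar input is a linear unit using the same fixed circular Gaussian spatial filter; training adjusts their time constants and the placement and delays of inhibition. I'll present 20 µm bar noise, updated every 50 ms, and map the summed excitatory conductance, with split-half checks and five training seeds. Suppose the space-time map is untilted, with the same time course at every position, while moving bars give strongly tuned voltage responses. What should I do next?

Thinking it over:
Before leaning on that map, I need to decide how much it excludes. With nonlinear subunits, noise mapping could miss a motion mechanism entirely. My bipolar units are linear, though, so their summed conductance is linear too, and the map predicts its response to a moving bar. One time course at every position means the filter separates into space and time. With evenly spaced, equally weighted, identical Gaussians, reversing the bar should then leave summed excitation essentially unchanged.

Could the stimulus be hiding a tilt? The 50 ms frames blur fine timing, and overlapping Gaussians average neighbouring inputs. But moving bars pass through those same spatial filters, and a slow-to-fast gradient large enough to produce strong tuning should alter the time course across the field. Split halves will tell me whether noise could conceal that. I also have no trained differences in receptive field size or surround that could behave differently for moving edges. Finer mapping looks like a poor use of time.

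The dendrites are harder to dismiss outright, because summing conductances discards where they arrive. A passive cable can favour a sequence running towards the soma. That effect is usually modest, and opposing branches tend to cancel it, so it is an unlikely source of strong tuning. Removing inhibition would expose it anyway.

That leaves the parameters training could most readily exploit. Spatially offset, delayed inhibition can coincide with excitation in the null direction and trail it in the preferred direction, giving tuned voltage from untuned excitation. Shunting could do this even if total inhibitory conductance were similar both ways, so intervening will tell me more than another summed map.

I'm fairly confident inhibition is responsible. Next I'll replay the moving bars in all five trained models, without retraining, with inhibition intact, removed, and with its positions and delays shuffled. If tuning collapses under both manipulations, I'll attribute it to the learned arrangement of inhibition.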